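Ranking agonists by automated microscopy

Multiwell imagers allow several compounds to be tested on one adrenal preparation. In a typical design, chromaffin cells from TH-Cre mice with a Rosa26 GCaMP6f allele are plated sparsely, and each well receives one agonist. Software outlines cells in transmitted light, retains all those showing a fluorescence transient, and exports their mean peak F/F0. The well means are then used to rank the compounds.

Outlining cells in transmitted light admits cells so faint that someone selecting by fluorescence would overlook them. TH-Cre can produce many such cells, even with a Rosa26 reporter, and their ratios may be severalfold lower. A well that happens to contain more of them makes its agonist look weak.

Dividing by baseline probably fails because the baseline includes autofluorescence. If the indicator supplies a fraction p of resting light, a true fold change R appears as 1 + p(R − 1).

Export individual traces and, within each treatment, plot peak ratio against background-subtracted baseline at constant settings. Compare time to peak and half-width. Where low ratios accompany dimness and normal timing, suspect weak expression first. Set a common brightness boundary, report both classes separately, and rank compounds using the bright class.

This account rests on sparse evidence, so include reporter-negative wells and stain for GFP and tyrosine hydroxylase. Sox10-Cre may give more uniform plates, provided that labeling is checked across animals and any labeled glia are excluded.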